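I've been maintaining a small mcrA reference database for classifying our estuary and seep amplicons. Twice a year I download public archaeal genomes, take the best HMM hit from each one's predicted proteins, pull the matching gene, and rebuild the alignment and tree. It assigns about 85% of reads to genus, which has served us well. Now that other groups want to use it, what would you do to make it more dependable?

The main change I'd make is to keep every credible hit per genome. Some methanogens carry both mcrA and its isoenzyme gene mrtA, and some archaea have several divergent copies, so taking only the best hit drops real diversity.

1. Use a score threshold, then label mcrA, mrtA and alkyl-CoM reductase homologs from the tree. Search the nucleotide assemblies too, to catch missed gene calls.
2. Screen for fragments, frameshifts and misbinning. Review any sequence whose placement conflicts with its genome's taxonomy. In some ANME-1 bins, the only annotated mcrA is a truncated second copy of about 1.4 kb. Label it by its flanking XerC/XerD-type integrases, since the tree may not separate it from the operon copy.
3. Tie names to a stated GTDB release, with a lookup for familiar ANME names. Add curated environmental sequences where genomes are scarce.
4. Measure accuracy, since 85% assigned doesn't tell you how many are right. Trim references to the common primer regions, hold out whole species and then whole genera, and choose confidence cutoffs that leave novel genera assigned only to higher ranks.
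5. Publish numbered releases on Zenodo with accessions, the alignment, tree, build script, license and changelog. Include files ready for DADA2 and QIIME 2, and state which primers and habitats you tested.

Before each release, rerun a fixed set of your estuary and seep samples and inspect the assignments that change. Doing this first with the extra copies included will show whether your earlier results were affected.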